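Anyone testing platelets would assume that restoring calcium to citrated blood strengthens clumping. With the activating peptide TRAP, it does so once the blood has rested. Minutes after collection, however, plain saline appears to do better, and nobody knows why. A recipe's success can depend on the state of the material that receives it.

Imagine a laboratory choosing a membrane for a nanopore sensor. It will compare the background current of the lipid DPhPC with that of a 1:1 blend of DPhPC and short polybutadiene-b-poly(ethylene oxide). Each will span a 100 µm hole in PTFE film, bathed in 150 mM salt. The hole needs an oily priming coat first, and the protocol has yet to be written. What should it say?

The temptation is to borrow a recipe proven on the familiar material and apply it to both. Yet materials differ in what they tolerate, so equal treatment can leave the newcomer at a disadvantage. Here the priming oil is the counterpart of the diluent, and the two membranes are the rested and fresh blood, although no common chemistry is implied. An unsuitable oil could get the blend dismissed as a poor insulator.

Which oil is unsuitable has to be learned by experience. This hybrid is reported to leak with hexadecane/silicone oil and to seal with hexadecane alone, while pure DPhPC works with either. The report gives neither a size nor a mechanism.

Blood may need different diluents at different times, but these membranes can share one coat. Start with a silicone-free chamber and film, apply a drop of 4% hexadecane in pentane, and wait two minutes. Let each membrane settle for five to ten minutes, and aim for under 10 picoamperes at 100 millivolts before adding pores.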